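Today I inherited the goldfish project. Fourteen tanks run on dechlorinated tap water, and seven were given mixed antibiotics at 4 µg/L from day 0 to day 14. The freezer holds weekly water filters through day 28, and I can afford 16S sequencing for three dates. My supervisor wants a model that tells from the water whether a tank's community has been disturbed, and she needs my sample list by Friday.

Water can lose an antibiotic signal within a week of washout, even when the fish's skin still carries one. At a dose this low, it may also need the full fortnight to diverge. If I called days 7 through 28 positive, I could be training mostly on control-like water and inviting false alarms.

So I will sequence day 14 first, then day 0, then day 21 to test fading. Baselines and controls are undisturbed. Treated day 21 water starts as “no detectable disturbance”, with its dosing history noted elsewhere.

I will hold back two tanks per group. For the other ten, I will calculate Bray–Curtis distances at equal depth and run PERMANOVA against same-day controls, permuting tanks. Chance R² averages 1/9. Either treated date earns a positive label only if its distances to controls exceed those among controls and at baseline. Anything doubtful stays out.

Held-out scores should rise and then fall. The evidence for this timing is slim, though, and quiet water will not tell me the goldfish have recovered.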